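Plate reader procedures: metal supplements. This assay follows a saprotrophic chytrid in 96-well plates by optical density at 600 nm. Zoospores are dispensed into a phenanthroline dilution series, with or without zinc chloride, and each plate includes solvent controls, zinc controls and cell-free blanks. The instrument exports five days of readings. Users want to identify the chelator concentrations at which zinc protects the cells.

Comparing final densities is customary, but dead spores and living, arrested spores both give flat curves.

1. Record day 5 density to capture growth during exposure.
2. Spin gently to retain spores, then give all wells plain medium so survivors can develop.
3. Read again about four days later, checking microscopically for sporangia because precipitate also scatters light.
4. At each dose and time, subtract blank-corrected chelator-only density from combined-treatment density. A gap appearing only after the exchange indicates preserved ability to recover.

Evidence across species is thin, so pilot this with yours.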